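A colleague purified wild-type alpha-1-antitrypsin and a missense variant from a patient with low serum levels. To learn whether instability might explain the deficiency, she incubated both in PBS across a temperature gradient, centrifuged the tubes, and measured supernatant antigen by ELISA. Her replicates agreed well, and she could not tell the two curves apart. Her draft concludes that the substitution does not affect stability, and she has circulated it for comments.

The conclusion holds only for dilute buffer. Antitrypsin passes through the crowded endoplasmic reticulum, where surrounding macromolecules make association more favourable. A serpin variant can look normal in PBS and be distinctly less stable under crowding. The essential revision is to add a crowded condition for both proteins, since wild type may shift too.

She should make 1 mg/ml protein stocks and a 40% (w/v) Ficoll 70 stock, all in PBS, pH 7.4, containing 0.1% polyethylene glycol. Using a positive-displacement pipette, she can mix 25 μl of protein with 75 μl of Ficoll stock or buffer, for 30% Ficoll or none.

The four groups should be heated side by side for two hours, at least in triplicate, with corresponding tubes left at 4°C. After surveying 37–70°C, she should cover each transition in 2°C steps. Cooled tubes are spun at 10,000 × g for 20 minutes, and the supernatants go into a polyclonal ELISA.

Taking each group's cold tubes as 100%, she should fit the midpoint, T50, and compute ΔT50 as variant minus wild type. The paper needs confidence intervals for both ΔT50 values and for ΔT50(Ficoll) − ΔT50(buffer). If the latter lies clearly below zero, her first design missed a weakness.

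Because Ficoll can distort sedimentation and antibody signal, she should verify the result by bringing cooled samples to an identical low Ficoll concentration before centrifuging, with standards to match. Gel filtration will help distinguish soluble oligomers with buried epitopes from precipitated material. If the substitution introduces cysteine, gels with and without reductant will reveal disulphide-linked dimers. Inhibitory activity at 37°C also deserves testing.

This approach rests on limited evidence, so her variant may still prove normal. Any effect should be checked at several Ficoll concentrations and against dextran and sucrose before she ascribes it to crowding. The draft should also state that the assay follows irreversible damage to folded protein and measures neither intracellular folding nor equilibrium stability.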